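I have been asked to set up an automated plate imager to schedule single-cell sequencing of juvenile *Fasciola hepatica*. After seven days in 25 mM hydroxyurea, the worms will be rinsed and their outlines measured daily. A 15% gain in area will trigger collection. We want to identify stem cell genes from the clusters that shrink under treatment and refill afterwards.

I should trigger collection on EdU labelling and marker expression. These juveniles can gain about a fifth in area within three days of washout while labelled nuclei stay scarce, so the imager could call a recovery that hasn't happened. I'll give sister wells 24-hour EdU pulses and measure the presumed neoblast markers *nanos* and *ago-2* against untreated worms of equal age. Only if labelling and markers both return will I require clusters to refill. Failing that, I'll compare serum-fed with serum-free worms and verify candidates in situ against a 24-hour pulse.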